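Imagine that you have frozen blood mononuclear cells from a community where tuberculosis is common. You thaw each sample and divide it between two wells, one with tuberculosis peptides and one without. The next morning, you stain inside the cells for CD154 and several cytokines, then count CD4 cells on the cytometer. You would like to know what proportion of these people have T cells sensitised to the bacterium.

The tempting approach counts everyone with CD154 left after background subtraction, and it can overcount badly. Overnight background can be high, and noise and non-specific activation survive subtraction. Instead, count cells making IFN-γ, TNF or IL-2. Compare each person's wells by one-sided Fisher's exact test, requiring both a Benjamini–Hochberg adjusted value of at most 0.01 and at least triple the background frequency. You will miss some weak responses. Evidence on CD154 is sparse and differs among labs, so check which readout separates local donors with positive and negative interferon-gamma release assays.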